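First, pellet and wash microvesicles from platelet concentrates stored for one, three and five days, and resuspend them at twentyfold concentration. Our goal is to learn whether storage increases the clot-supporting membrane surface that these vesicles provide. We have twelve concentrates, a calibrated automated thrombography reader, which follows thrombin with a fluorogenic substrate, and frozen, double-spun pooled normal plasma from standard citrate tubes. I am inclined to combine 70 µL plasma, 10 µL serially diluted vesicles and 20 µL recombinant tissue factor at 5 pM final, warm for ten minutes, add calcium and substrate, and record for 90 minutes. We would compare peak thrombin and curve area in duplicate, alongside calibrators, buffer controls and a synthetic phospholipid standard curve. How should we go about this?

The reader records fluorescence, which we convert to thrombin activity and then interpret as available membrane surface. Substrate depletion and absorption of light by plasma distort the first conversion, but the calibrators correct for both. The larger assumption is that phospholipid limits the reaction, so that more thrombin means more surface.

That could fail if the reagents already supplied enough lipid. Double spinning removes nearly all the platelets that would otherwise fragment on freezing, and although recombinant tissue factor usually comes relipidated, a picomolar dose carries little membrane. We are adding no bulk phospholipid, so there should be room for vesicles to raise the signal, and the buffer wells will show the remaining background.

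The vesicles might also start clotting as well as support it. Standard citrate tubes leave factor XII uninhibited, and contact activation can proceed without calcium during the ten minutes of warming. With little or no tissue factor, that could dominate the curve. At 5 pM, however, tissue factor drives initiation within a few minutes, generally well ahead of the contact route. Any tissue factor on washed platelet vesicles should likewise be small beside that dose. Differences between wells should therefore mainly reflect the surface available for assembling tenase and prothrombinase.

Saturation could still hide an increase. Ten microlitres of a twentyfold preparation in roughly 120 µL gives about 1.7 times the original vesicle concentration, assuming full recovery, which might reach the plateau. But the serial dilutions will take us down onto the rising part of the response, where the synthetic standard lets us express activity as phospholipid equivalents. Curve area tends to flatten before peak thrombin does, and we are measuring both. Following twelve concentrates across storage also lets each serve as its own baseline.

We can be fairly confident that this assay measures what we want, because the trigger is strong, lipid is limiting and the controls cover background and saturation. We should go ahead as planned.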